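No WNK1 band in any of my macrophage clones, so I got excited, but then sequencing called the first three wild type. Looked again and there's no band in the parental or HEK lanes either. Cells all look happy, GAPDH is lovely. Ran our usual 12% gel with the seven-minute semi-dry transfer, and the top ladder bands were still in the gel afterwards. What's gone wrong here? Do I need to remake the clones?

Don't remake them yet. WNK1 almost certainly never reached the membrane. It runs at around 250 kDa, so it barely enters a 12% gel, and the leftover ladder shows that large proteins didn't transfer. GAPDH, at 36 kDa, transfers easily regardless.

Rerun the same lysates like this:

1. Load 30 to 40 µg on a 3 to 8% Tris-acetate or 6% Tris-glycine gel, heating fresh samples at 70°C for ten minutes.
2. Wet transfer to 0.45 µm PVDF overnight at 30 V and 4°C, with 10% methanol and up to 0.05% SDS. If you only have semi-dry, use a longer, high molecular weight programme.
3. Check that the 250 kDa marker has transferred and that Ponceau stains the top of the membrane.
4. Include parental and HEK lanes, with vinculin as a larger loading control.

If those controls stay blank despite good transfer, make fresh lysate with protease inhibitors, then try another antibody that recognises your species.

The three sequenced clones are probably wild type, but run their traces through ICE or TIDE to catch hidden alleles, and sequence the rest. Only start again if none has disruptive edits on every allele and loss of the band on a working blot.

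If the guide cuts but you get no nulls, change approach. WNK1 restrains NLRP3, so immortalized mouse macrophages lacking it may die during cloning. Start from a line lacking NLRP3, ASC or caspase-1 or, if you need the inflammasome, delete floxed Wnk1 with Cre and skip cloning.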